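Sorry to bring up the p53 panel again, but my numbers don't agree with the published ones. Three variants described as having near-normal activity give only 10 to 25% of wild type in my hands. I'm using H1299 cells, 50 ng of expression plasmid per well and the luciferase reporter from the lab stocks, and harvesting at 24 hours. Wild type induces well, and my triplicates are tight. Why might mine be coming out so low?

My best bet is that these variants are mildly destabilised and your conditions expose it. Many published p53 activities come from yeast at 30°C or from heavy overexpression, both of which can hide a partial defect. With good wild-type induction and tight triplicates, your numbers may well be real. I'd consider these causes, in order:

1. The dose or temperature differs. If wild type saturated the published assay, weaker variants could catch up. Titrate each from about 2 to 200 ng, keeping total DNA constant with empty vector, and compare 32°C with 37°C. Rescue in the cold points to a folding defect.

2. The reporter differs. Variants often retain activity on a strong element such as p21 but lose it on weaker ones such as BAX. Confirm what the lab stock contains and try the published reporter.

3. The plasmids are at fault. Triplicates won't reveal a poor prep or stray mutation, so suspect this especially if the three were made together. Prepare them afresh alongside wild type and sequence the whole plasmids, checking that the backbone, tag and codon 72 match.

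4. Normalisation is inflating wild type. Active p53 can repress the CMV or SV40 promoter driving a Renilla control. If you use one and its raw counts are several times lower with wild type, compare firefly alone or normalise to total protein.

Look at your raw counts and the paper's methods today. Then run the titration at both temperatures, with empty vector and a dead mutant such as R175H, and blot parallel wells with DO-1, provided your mutations lie outside its N-terminal epitope. Low protein suggests instability or a plasmid problem, while equal protein suggests a functional or reporter difference.

If the gap persists, measure endogenous p21 and MDM2 by qPCR at matched p53 levels and ask the authors for their constructs. If your result holds, report it as reduced activity under your conditions.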